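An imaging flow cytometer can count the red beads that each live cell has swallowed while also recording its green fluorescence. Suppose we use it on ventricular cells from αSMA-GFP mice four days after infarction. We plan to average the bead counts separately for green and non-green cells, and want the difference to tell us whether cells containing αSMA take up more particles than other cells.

Reading the non-green average as uptake by αSMA-negative cells would assign most αSMA-positive cells to the wrong group. In these hearts at day 4, green cells mostly contain αSMA, but only about one αSMA-positive cell in five is green.

To see the consequence, let A be the number of cells with both GFP and αSMA, B the number with GFP alone, and C the number with αSMA alone. Purity is A/(A + B), and capture is A/(A + C). Purity contains no C, so no check of green cells can reveal how many were missed.

Setting capture to one fifth gives 5A = A + C, so C = 4A. For every correctly identified αSMA-positive cell, about four contribute their beads to the non-green average. Photographing cells instead of sorting them leaves this unchanged.

The comparison needs both B and C to be small relative to A, which holds by day 10. Run the bead assay then, giving up the early stage, and stain a parallel aliquot for αSMA before reporting the non-green group as negative.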